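A count that requires a label misses cells that have lost it through stress. Cultured cells infected with a fluorescent reporter virus can fuse and go dark as they die, while staying attached. Scoring by fluorescence then calls the most advanced infections uninfected.

Similarly, some blood analysers recognise neutrophils by an enzyme that these cells release during isolation. Depleted neutrophils stain weakly and are logged as monocytes. In both cases, cells are present but no longer carry their identification.

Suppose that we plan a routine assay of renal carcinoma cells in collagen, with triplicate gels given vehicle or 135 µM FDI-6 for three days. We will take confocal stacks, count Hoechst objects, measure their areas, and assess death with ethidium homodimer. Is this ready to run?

The plan identifies cells through a structure under attack, so damage can pass for absence. Hoechst stands where the fluorescence and the enzyme stood, and losing it would inflate apparent cell loss while leaving healthier nuclei to be measured. There is one important difference: nuclear measurements remain dependable in those two cases, whereas here we need another reference.

At this dose, about half the cells can lack a Hoechst-visible nucleus. Nobody knows why, and ethidium may not mark them. Amend the plan before running it.

1. Include 2 µM calcein-AM for 30 minutes, and collect transmitted light to catch dim bodies.
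2. Define cells from calcein without nuclear seeds, adding ethidium-positive cells.
3. Segment DNA separately and assign each piece to its body, so fragments aren't counted as cells.
4. Report total cells and the fractions with fragmented or undetectable nuclei. The undetectable fraction should be near zero in vehicle.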